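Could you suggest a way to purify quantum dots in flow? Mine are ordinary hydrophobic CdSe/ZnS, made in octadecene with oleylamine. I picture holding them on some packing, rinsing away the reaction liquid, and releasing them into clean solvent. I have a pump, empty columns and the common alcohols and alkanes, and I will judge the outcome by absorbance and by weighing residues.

Your key choice is the loading solvent. Use methanol, which leaves the oil as a separate phase, with octadecyl-silanized nonporous glass beads of 70–110 μm. Ethanol is tempting because it precipitates dots, but its clumps don't visibly cling to flat slides, and their capture in a bed remains unproven.

The procedure is established for one crude with 19% oleylamine, so check yours. See whether a little coats the beads under methanol, then run a small column.

Measure the volume that flushes out 99.5% of a dye pulse, and call it VE. Condition and load with methanol. For a 24 mL column, 2 mL of crude and 10 mL/min are workable. Rinse with 2 VE of methanol and 0.5 VE of ethanol, then collect the fluorescent band in hexane.

Compare dilution-corrected first-exciton absorbance times volume across feed, waste and product, and divide dried waste mass by crude mass. Expect roughly 80% recovery and 80% mass removal. If the small column retains your dots, switch to this sequence, and keep centrifuging until it does.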